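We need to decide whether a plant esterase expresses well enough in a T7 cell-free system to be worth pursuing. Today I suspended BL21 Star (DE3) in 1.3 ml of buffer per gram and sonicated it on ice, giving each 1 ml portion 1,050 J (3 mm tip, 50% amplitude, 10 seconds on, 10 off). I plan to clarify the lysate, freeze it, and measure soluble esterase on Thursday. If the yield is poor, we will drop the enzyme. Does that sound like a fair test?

A poor yield on Thursday could lead you to blame the esterase for a weakened extract. Freezing BL21 Star extract immediately works at around 540 J/ml, but you delivered nearly twice that. At your dose the extract loses activity, and a warm incubation known as run-off helps bring it back, even with a T7 promoter.

1. Bring the lysate to 3 mM DTT and clarify it for 10 minutes at 12,000 × g and 4°C.
2. Freeze a few aliquots now as a reference.
3. Hold the remaining supernatant at 37°C for one hour, centrifuge it as before, and flash-freeze the liquid above the pellet.
4. Express the esterase in both extracts, in triplicate, for 20 hours at 30°C.
5. Divide the soluble yield from the incubated extract by that from the reference.

Expect a ratio above one, although evidence for the size of the gain is limited and recovery may be partial. Before dropping the enzyme, try a fresh batch made at 540 J/ml without run-off, which is usually the strongest combination.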